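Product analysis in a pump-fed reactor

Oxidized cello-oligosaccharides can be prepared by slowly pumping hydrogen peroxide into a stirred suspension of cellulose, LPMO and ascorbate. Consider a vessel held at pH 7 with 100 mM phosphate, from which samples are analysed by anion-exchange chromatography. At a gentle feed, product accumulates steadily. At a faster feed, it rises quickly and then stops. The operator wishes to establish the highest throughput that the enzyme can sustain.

The obvious course is to take the fastest feed that gives steady production as the enzyme's limit. That limit may partly belong to the buffer. Phosphate can shorten the working life of an LPMO and make its copper reduction roughly ten times slower. A gentle feed can conceal this, since the pump sets the rate and each reduction sustains some twenty cleavages. Faster feeding demands more frequent re-reduction and exposes the enzyme to more peroxide.

1. Set up parallel vessels in phosphate, MOPS and Bis-Tris with the same pH, temperature, enzyme and cellulose.

2. Measure starting speed independently of the pump. Give samples about 100 µM ascorbate and a single dose of 50–100 µM H₂O₂, then quench rapidly at short intervals. Use enzyme dilute enough to resolve the slope.

3. Run each vessel at several feeds and follow the whole time course. Calculate total turnover as moles of oxidized product per mole of enzyme.

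4. When production stops, check that peroxide remains and split the sample. Add fresh enzyme to one portion and ascorbate to another. Recovery with enzyme indicates inactivation, while recovery with ascorbate alone points to exhausted reductant.

5. Test ascorbate from 25 to 800 µM, then change cellulose loading alone. If phosphate falls further behind as either decreases, re-reduction is probably limiting. This interpretation is borrowed from cyanide inhibition and needs confirming for phosphate. Distrust extra yield at high ascorbate, where copper lost from damaged enzyme can make additional peroxide.

6. Where equipment allows, obtain k_red from the slope of anaerobic stopped-flow rate constants against ascorbate concentration. Reduction keeps up when k_red × [ascorbate] greatly exceeds turnover rate per enzyme divided by cleavages per reduction.

Choose buffer and feed together, keeping reduction, starting speed and lifetime as separate results. Few LPMOs have been examined and not all are sensitive, so repeat the comparison whenever the enzyme changes.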